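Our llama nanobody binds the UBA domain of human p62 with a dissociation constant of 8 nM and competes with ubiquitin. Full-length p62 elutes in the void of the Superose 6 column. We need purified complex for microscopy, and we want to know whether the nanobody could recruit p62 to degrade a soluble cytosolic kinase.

1. Run wild-type p62, p62 K7A/D69A and nanobody separately. The assembly-defective mutant marks where disassembled p62 runs, which globular standards misjudge because p62 is partly disordered.
2. Titrate nanobody into 5 µM p62, up to 10 µM, so that free binder far exceeds the dissociation constant.
3. Collect from the void through free nanobody, prioritizing the mutant's position and slightly earlier. Added mass suggests the complex should stay in the void, but a UBA binder can dismantle oligomers despite an intact PB1 domain, causing much later elution.
4. Check on gels that lost p62 reappears at full length, to exclude precipitation and proteolysis. Matching the mutant does not prove it is monomeric.
5. Count large particles by negative-stain electron microscopy, and cellular puncta with and without bafilomycin A1. Persistent puncta loss argues against faster clearance, though ubiquitin competition could contribute.
6. If oligomers break, seek another binder for the kinase, since soluble cargo cannot cluster p62's LC3-interacting motifs.

The evidence covers only one nanobody, so let these measurements decide.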